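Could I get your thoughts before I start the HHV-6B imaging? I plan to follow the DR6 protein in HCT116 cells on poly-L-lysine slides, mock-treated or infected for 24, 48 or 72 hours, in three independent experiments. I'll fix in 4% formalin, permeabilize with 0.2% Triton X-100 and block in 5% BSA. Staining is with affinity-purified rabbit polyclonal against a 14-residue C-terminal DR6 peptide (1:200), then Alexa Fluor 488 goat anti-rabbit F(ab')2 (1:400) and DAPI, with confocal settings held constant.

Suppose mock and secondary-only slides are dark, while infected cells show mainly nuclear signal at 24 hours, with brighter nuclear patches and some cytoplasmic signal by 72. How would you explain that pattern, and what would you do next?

The first thing I notice is intact rabbit IgG on herpesvirus-infected cells. HSV and human cytomegalovirus make Fc-binding proteins that can capture rabbit antibodies regardless of specificity. Your dark controls wouldn't reveal that, since mock cells lack viral proteins and the secondary-only slides lack the primary. The F(ab')2 fragment only removes the issue for the secondary.

Could that produce your pattern, though? HHV-6B would need a comparable Fc-binding protein, and it isn't known to have one. That protein would also have to be in the nucleus, whereas the familiar viral Fc receptors are membrane glycoproteins found at the surface and in cytoplasmic compartments, often beside the nucleus. Signal that starts inside the nucleus and gathers into patches there is a poor fit, so I would read your staining as DR6.

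The likely explanation is that DR6 enters the nucleus by 24 hours, accumulates as infection proceeds, and concentrates in viral replication compartments, which enlarge as viral DNA is made. The later cytoplasmic signal could be a growing pool of newly made protein, some export, or leakage from nuclei late in infection. Fixed images won't distinguish those, and that weaker signal doesn't alter the main nuclear result.

I'd go ahead as planned, setting the confocal on the 72-hour samples so the patches don't saturate. Next I'd co-stain with a mouse antibody to the viral processivity factor p41, which marks replication compartments and identifies infected cells. Take z-stacks, and score nuclear-to-cytoplasmic intensity and the fraction of infected cells with patches in each of the three experiments. Then block viral DNA synthesis with phosphonoacetic acid or foscarnet, following DR6 abundance by western blot alongside. If the patches overlap p41 and give way to diffuse nuclear staining under the drug, you'd have good evidence that DR6 is recruited to sites of viral DNA replication.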